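Few colonies, so few cells fused: that is the hasty reading of a fungal mating assay. But a colony carrying both parents' drug resistances appears only if the fused cell also grows. Some mutants fuse normally under the microscope and still give low counts, probably because the products stall or die.

Yeast two-hybrid tests report protein binding as growth. If the cell rapidly destroys one partner, a real interaction can go unseen, probably because too little protein remains. Both assays demand something beyond the event we care about.

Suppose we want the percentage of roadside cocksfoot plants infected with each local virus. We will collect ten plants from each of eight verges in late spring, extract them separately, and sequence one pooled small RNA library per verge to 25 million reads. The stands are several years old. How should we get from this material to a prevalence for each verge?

Ask what must happen between infection and signal. Whenever a signal needs a second process, true cases that lack it get counted as negatives. Infection here corresponds to fusion or binding, and the second process is the plant's silencing machinery cutting viral RNA into small pieces. Weak silencing in old infections may explain poor yields, though that is unproven. Counting from reads could make the verges look healthier than they are.

A deep library can look negative even when most or all of its plants are positive by RT-PCR. You therefore cannot divide a strong pool's reads by ten and call that the signal from one infected plant elsewhere. Save part of every extract. List candidate viruses from all libraries and earlier local surveys, and test every pool for each by RT-PCR, including those blank by sequencing. Run controls and sequence the products. Then test each plant in the RT-PCR-positive pools, and report positives over plants tested, with a binomial interval.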